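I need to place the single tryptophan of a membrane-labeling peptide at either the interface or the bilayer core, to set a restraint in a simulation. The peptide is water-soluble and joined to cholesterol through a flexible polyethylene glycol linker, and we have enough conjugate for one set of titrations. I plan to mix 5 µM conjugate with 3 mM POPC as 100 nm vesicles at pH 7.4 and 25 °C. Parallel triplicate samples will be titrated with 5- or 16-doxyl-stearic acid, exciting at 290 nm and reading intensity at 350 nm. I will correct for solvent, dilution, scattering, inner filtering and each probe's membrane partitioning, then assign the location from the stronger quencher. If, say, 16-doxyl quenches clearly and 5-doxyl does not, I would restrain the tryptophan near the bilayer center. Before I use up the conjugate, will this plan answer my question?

Your corrections cover the main optical problems, and accounting for partitioning means neither probe will win just because more of it enters the membrane. With 600 lipids per conjugate, crowding should be minor, and the cholesterol should keep most of the material on the vesicles.

But anchoring the cholesterol does not place the tryptophan. A water-soluble peptide on a flexible PEG linker could easily spend most of its time in the buffer above the headgroups. Both of your probes are meant to report from within the bilayer, and choosing the stronger quencher can only return a membrane location.

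Could a tryptophan in water still be quenched unequally? It could. Stearic acid chains are flexible, and the somewhat polar doxyl group at carbon 16 can bend back to the surface. Fatty acid may also associate directly with the peptide, which a partitioning correction would not remove. Your example would itself be suspicious, because nitroxides quench over roughly a nanometer and their depth distributions overlap, so a buried tryptophan should feel some effect of 5-doxyl too. You could get tight triplicates and then restrain a solvated residue at the bilayer center, dragging peptide and linker into the membrane throughout the simulation.

The emission spectrum helps separate these cases without consuming sample. Tryptophan in water peaks near 350 nm, usually shifts to shorter wavelengths at the interface, and approaches 330 nm or below in the core. Intensity at one wavelength cannot show that shift.

So the plan alone will not answer your question. Before adding quencher, record blank-subtracted spectra of your vesicle samples and compare them with unconjugated peptide in buffer, since the conjugate alone may form micelles. Also reserve one aliquot for acrylamide quenching against the same reference. If you see a blue shift and protection from acrylamide, proceed with the doxyl titrations as a rough measure of depth. If you see neither, which I think somewhat more likely without knowing the sequence, leave the tryptophan unrestrained.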